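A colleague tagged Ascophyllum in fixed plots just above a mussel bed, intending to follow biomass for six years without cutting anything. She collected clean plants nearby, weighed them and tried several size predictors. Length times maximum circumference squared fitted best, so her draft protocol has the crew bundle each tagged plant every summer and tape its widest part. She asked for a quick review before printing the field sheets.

Change where the tape goes. If mussels settle in the canopy, their byssus threads will bind the shoots. Trapped shells then add girth, and 10% extra becomes 21% more estimated mass, resembling growth. Pulling the shoots apart breaks the plants being followed.

Measure length (L) and circumference 2–3 cm above the holdfast (c), leaving tangles intact. Calibrate ln(mass) = a + b ln(L × c) on plants outside the plots. Accept the weaker fit, because this measurement remains possible every year. Inflation and breakage are unquantified field observations, so record fouling and check repeatability.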